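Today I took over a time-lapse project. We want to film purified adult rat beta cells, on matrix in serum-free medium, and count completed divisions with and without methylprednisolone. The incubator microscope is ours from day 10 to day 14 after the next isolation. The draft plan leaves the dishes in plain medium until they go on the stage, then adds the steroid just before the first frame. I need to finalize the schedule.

The draft ties the first dose to the microscope booking, which makes the cultures ten days old when they meet the steroid. They can lose this proliferative response by day 6 while staying viable, and using a camera in place of EdU does not change that. I could film four days of healthy, quiet cells and wrongly call the drug inactive.

I will start vehicle or 0.5 µM methylprednisolone on day 1 and renew on days 4, 7, 10 and 13. Will the divisions be over before filming? They should not be, since treatment begun early and maintained keeps drawing cells into cycle for about two weeks. The earliest divisions also take nearly four days to appear, so dosing on the stage would miss most of them even in responsive cells.

I will score divisions per cell tracked and count live cells in parallel dishes on days 1 and 14. If we want to see the onset, I need an earlier booking, with dosing still begun by day 3. That cutoff rests on limited evidence, so I will use spare dishes to compare early and late starts, with equal exposure and labeling times and age-matched vehicle.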